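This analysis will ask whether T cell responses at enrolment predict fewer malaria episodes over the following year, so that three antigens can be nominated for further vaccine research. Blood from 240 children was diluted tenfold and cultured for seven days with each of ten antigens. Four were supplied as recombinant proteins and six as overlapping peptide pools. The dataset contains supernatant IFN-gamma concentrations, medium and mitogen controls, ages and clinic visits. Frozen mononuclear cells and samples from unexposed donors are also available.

The ten antigens will not enter a single ranking. Peptides can elicit little or no IFN-gamma in week-long whole blood, probably because they degrade, even when mitogen controls pass. True responders would then be scored as negative, hiding any association with protection.

1. Negative peptide results will be treated as inconclusive and will not eliminate an antigen.
2. Because evidence for this effect is limited and inconsistent between laboratories, we will test a known antigen in both formats, overnight and at seven days, in sensitized and unexposed donors. Peptide responses confined to the overnight assay will suggest an artifact.
3. Protein responses will be background-subtracted and classified against thresholds from unexposed donors, since contamination or cross-reactivity can inflate them. Episode counts will be modelled on response, adjusting for age.
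4. Before nomination, all ten antigens will be compared as peptides by overnight ELISpot on the frozen enrolment cells, recognizing that this favors circulating effectors.

Any new seven-day blood cultures will use low-endotoxin recombinant protein at 5 µg/mL for every antigen.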